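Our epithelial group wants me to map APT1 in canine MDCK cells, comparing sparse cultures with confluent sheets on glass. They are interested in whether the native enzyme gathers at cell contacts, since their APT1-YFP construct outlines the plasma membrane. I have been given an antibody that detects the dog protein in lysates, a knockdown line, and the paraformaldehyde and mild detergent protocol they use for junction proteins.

I should swap the mild detergent for SDS and heat retrieval. After fixation, quenching and washing, the coverslips will sit for half an hour in pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA. Next come 5 minutes at 95°C, still under liquid. I will let them cool, remove the SDS with at least three PBS washes, and block in 0.5% BSA overnight at 4°C before adding antibodies.

Gentleness is tempting for a lipid-anchored enzyme, but it can leave endogenous APT1 undetected, most likely through an inaccessible epitope. Nor is the YFP outline a useful benchmark, because that localization seems to depend on the fluorescent tag. Retrieved APT1 is predominantly mitochondrial in human cells.

The evidence is narrow and other groups' findings are inconsistent, so dog cells need their own test. I will stain control and knockdown cultures after either retrieval or 0.1% Triton, looking for signal lost on depletion, intact sheets and preserved TOM20 staining. Fractionation can check mitochondrial enrichment independently. If the cytosol looks faint, I must remember that SDS may have extracted a soluble pool.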